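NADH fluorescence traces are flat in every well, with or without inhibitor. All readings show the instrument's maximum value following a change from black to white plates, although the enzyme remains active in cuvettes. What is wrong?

The detector is almost certainly saturated. White plates reflect far more excitation and emission light than black ones, so the old gain setting now puts every well off scale and hides any change in NADH.

Go back to black plates with your previous settings, which is the best fix because they also give lower background. If you need to use the white ones:

- Lower the gain or PMT voltage until the highest NADH concentration in the assay reads about 70–80% of maximum. If the reaction produces NADH, set this with a standard matching the expected final concentration.
- Keep that gain fixed across runs so that rates are comparable.
- Run an NADH dilution series to confirm that the response is linear over your working range.

To confirm the cause without spending enzyme, read buffer alone and buffer with NADH in both plate types, at the current gain and a much lower one. The white wells should come back on scale, with NADH clearly above buffer. If buffer still reads near maximum, check for excitation near 340 nm and emission near 460 nm, and narrow the bandwidths to cut reflected light. Should the background stay high, follow absorbance at 340 nm in a clear, UV-compatible plate with 100–200 µM NADH.

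The saturated runs will need repeating, as rates can't be recovered from clipped readings.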